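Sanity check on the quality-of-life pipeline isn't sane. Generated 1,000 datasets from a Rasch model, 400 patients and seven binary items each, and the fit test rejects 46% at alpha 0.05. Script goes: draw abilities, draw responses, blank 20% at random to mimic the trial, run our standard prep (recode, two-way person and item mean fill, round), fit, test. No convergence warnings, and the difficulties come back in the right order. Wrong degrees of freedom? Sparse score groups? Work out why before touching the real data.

The rounded mean fill is almost certainly responsible. Filling from person and item means and rounding turns a smooth response probability into a step for a fifth of your responses, so the data you test are no longer Rasch data, even with random blanking. Refitting does not absorb that, though item order and convergence can easily survive it.

Rerun the same seeds in three ways. With 1,000 datasets, a calibrated test should reject about 3.6 to 6.4%.

1. Test the complete data without prep. If rejection is already high, check the generator and test. Andersen's test with two groups and seven items has 6 degrees of freedom. Sparse groups are unlikely to give 46% with 400 patients, but a median split will check that.

2. Blank and recode, leaving the gaps as NA. Gaps alone can raise rejection modestly. If it jumps here, look for NA being recoded to zero or a test that needs complete data.

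3. Add the fill and rounding. A large jump only here confirms the cause.

The fix is to drop the fill and fit the observed responses by conditional or marginal maximum likelihood, using eRm or TAM in R, for example. If you need a filled table, draw each missing answer at random from its fitted Rasch probability, for patients who answered at least four items. That should keep rejection much nearer 5%, but check it on the same seeds and report difficulties from the unfilled fit. Use complete cases only to cross-check fit, since they are only about 21% of patients. If the test remains miscalibrated, use a parametric bootstrap that reproduces your missingness.

Once you are back near 5%, simulate a misfitting item to check power, and review any earlier analyses that used the same prep.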